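Dear student,

A microbiologist would naturally assume that gentle flow leaves antibiotic-treated bacteria undisturbed. Yet flow detaches some of their membrane bulges, which stop growing and persist. This probably explains part of why bulges take longer to burst under perfusion.

A surface chemist may similarly trust a carbon coating that was complete when made. Larger doses of ionic liquid can lift it, leaving droplets on the support beneath. In each case, the liquid moves the very thing being studied.

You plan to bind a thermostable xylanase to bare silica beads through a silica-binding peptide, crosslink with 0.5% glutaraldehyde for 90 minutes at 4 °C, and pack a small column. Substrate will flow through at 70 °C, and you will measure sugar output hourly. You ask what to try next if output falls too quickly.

Your enzyme is also a surface layer under moving liquid. It corresponds to the carbon, and the feed to the perfusion, although your detached material would leave altogether. Falling output would look like inactivation, tempting you to use less crosslinker and perhaps worsen the loss. Bare silica has no amines for glutaraldehyde to grip, so retention depends on linking proteins to each other.

On zeolite, a short, cold treatment can need about 10%, and 0.5% leaves roughly half as much bound activity after elution. For your beads that is only a suspicion, so test it first. Compare 0.5%, 3% and 10%, alongside uncrosslinked beads. Give each three five-minute rounds of 1 M betaine, pH 6, and assay the starting material, eluates and beads. Active eluates call for more crosslinking, whereas a lower total suggests inactivation or restricted diffusion. Take the lowest concentration that stops elution while preserving activity, and try that in the column.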